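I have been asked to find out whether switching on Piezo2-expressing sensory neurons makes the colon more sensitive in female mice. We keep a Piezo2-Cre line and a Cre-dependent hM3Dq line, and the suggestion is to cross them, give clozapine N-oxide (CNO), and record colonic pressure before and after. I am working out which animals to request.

I must confine hM3Dq to colonic afferents from the start. In females of that cross, CNO doses that males tolerate cause labored breathing or death, and neither lower doses nor intrathecal delivery has provided a usable window. I will request Piezo2-Cre mice without the hM3Dq allele, inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colon wall, and wait two months. Then I will record before and after 2 mg/kg intraperitoneal CNO, watching breathing closely because the evidence is limited. I also need males as positive controls, since correctly labeled females may show no hypersensitivity.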